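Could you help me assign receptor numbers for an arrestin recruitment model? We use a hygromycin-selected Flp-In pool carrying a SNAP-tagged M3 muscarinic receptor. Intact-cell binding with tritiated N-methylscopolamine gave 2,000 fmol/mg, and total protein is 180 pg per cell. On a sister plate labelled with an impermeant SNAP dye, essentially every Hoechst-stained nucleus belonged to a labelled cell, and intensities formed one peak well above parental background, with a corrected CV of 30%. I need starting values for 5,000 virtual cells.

The standard approach is to put one narrow distribution around the binding average, and its weakness is that the width is often just assumed. An uncloned pool can be fully resistant, share an integration site, and still run from undetectable to very high expression, depending on the receptor. Your imaging settles that question. You found cells by their nuclei, so unlabelled ones would have been counted, and you saw one tight positive population. The standard approach is right for your cells.

1. Convert binding to a mean count. With Bmax in fmol/mg and protein in pg per cell, M = 0.602 × Bmax × P. Your values give 0.602 × 2,000 × 180, or about 217,000 receptors per cell.

2. Enter this as surface receptor. Neither N-methylscopolamine nor your dye readily crosses the membrane, so the mean and the width describe the same compartment.

3. Turn the measured CV into lognormal parameters. The log variance is σ² = ln(1 + 0.30²) = 0.086, making σ about 0.294. The log mean is μ = ln(M) − σ²/2, or about 12.24. Subtracting that last term keeps the arithmetic average at M.

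4. Generate 5,000 standard normal values z, and give each virtual cell exp(μ + σz) receptors. All of them come from this one distribution.

5. Compare the draws with your data. They should average close to 217,000 with a CV near 30%, and roughly 95% should lie between 117,000 and 370,000. Overlay the imaging histogram, scaled to the same mean, to see that the bright end matches.

You can then feed these counts straight into the arrestin model. In your methods, give the binding assay as the source of the mean and the imaging as the source of the spread.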